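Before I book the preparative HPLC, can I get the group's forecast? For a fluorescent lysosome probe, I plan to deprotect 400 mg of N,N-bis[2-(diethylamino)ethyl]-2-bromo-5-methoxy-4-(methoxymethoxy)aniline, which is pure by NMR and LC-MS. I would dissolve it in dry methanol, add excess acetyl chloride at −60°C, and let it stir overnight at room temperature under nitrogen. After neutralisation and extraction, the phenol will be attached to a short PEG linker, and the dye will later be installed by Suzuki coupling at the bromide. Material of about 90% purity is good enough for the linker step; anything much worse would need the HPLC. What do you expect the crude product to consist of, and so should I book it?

Acetyl chloride in methanol gives dry HCl and methyl acetate, so this is an ordinary acidic MOM cleavage, with the cold addition merely controlling the exotherm. The substrate is roughly 0.9 mmol and has two strongly basic amines plus a weaker aniline. Provided the excess comfortably covers all three, a night at room temperature should finish the deprotection.

The side reaction I take most seriously is loss of bromine. It sits ortho to nitrogen and para to methoxy, and very electron-rich aryl bromides can protonate at that carbon and debrominate in acid. Here, though, both side chains will be cationic, and the aniline will be either protonated or twisted out of conjugation by the neighbouring bromine. The new hydroxyl is meta to that carbon and helps little. Adding another proton to this ring at room temperature looks unfavourable, so I expect the bromide to survive.

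The cleavage also releases a formaldehyde equivalent, which could attack a phenol, but methanol should trap it as volatile dimethoxymethane, and the same positive charges discourage ring substitution. The methyl ether needs much harsher conditions to cleave. Acetylation is unlikely because the solvent consumes the acid chloride first, and the side chains have no good leaving group for mustard-like cyclisation.

The workup is more vulnerable than the reaction. The product is a para-aminophenol, protected as its salt under nitrogen but open to air oxidation once basic. A little oxidation can produce a lot of colour, so darkening alone would not persuade me that it was impure. The amines could also hold product in the water at neutral pH, although that would cost yield rather than purity.

I expect the crude to be predominantly the intended bromophenol, at 90% purity or better, with traces of coloured oxidation products, and I would not book the HPLC. I would extract promptly at about pH 9 to 10, then take a proton NMR before the linker step, looking for loss of the MOM signals and retention of just two aromatic singlets. I am fairly confident, at around four chances in five, that it can go straight on.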